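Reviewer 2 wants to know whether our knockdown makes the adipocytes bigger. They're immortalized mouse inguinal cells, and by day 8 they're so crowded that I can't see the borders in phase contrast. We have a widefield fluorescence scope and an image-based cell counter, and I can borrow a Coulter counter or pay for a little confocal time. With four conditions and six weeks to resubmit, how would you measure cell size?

I'd lift the cells and measure their diameters on your widefield scope. Rounded cells have clear borders, and their size isn't confounded by spreading.

- Detach on day 8 with trypsin, adding collagenase if they come off as sheets. Skip spins and strainers, which can lose the biggest cells.
- Stain with calcein AM for the live cell body, Hoechst and a red or far-red lipid dye. This excludes free droplets and undifferentiated cells.
- Load a chamber at least 100 µm deep and image at 10× or 20×, focusing both on the floor and under the coverslip, where floaters collect.
- Segment with Cellpose or Fiji, blinded, measuring about 300 lipid-positive cells per condition in each of three or four independent differentiations. Starting them a few days apart fits your deadline.

Show the distributions, but run statistics on the replicate medians. Report percent differentiation too, so the reviewer can distinguish bigger adipocytes from more adipocytes.

Pilot one well first. If you see much free oil or persistent clumps, buy the confocal time and take z-stacks of fixed, unpermeabilized cultures on coverslip-bottom dishes, outlined with fluorescent wheat germ agglutinin. The Coulter counter makes a useful volume cross-check, but neither counter reliably separates adipocytes from other cells and free droplets by size alone.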